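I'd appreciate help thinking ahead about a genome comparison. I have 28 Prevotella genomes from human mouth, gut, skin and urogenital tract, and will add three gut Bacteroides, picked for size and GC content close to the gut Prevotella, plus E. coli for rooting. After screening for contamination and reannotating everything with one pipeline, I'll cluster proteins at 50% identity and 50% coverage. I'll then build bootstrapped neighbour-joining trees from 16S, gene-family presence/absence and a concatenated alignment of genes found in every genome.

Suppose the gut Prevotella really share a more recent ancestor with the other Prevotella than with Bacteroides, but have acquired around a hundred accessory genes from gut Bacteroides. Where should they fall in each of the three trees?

The expectation is that the gut Prevotella group with the other Prevotella in all three trees. Accessory gene transfer leaves 16S ancestry untouched, and genes found in every genome, including E. coli, will be mostly vertically inherited housekeeping genes.

The tree that could depart from this is the presence/absence one, because it counts an acquired family just like an inherited one. Similar genome sizes can also draw taxa together under some distance measures. To move the gut strains across, though, these effects would have to outweigh the gene content separating the genera. Each genome carries roughly two to four thousand genes, and the genera should differ by many hundreds of families or more. A hundred acquisitions is modest against that, and only those present in your three Bacteroides will add shared families.

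The gut Prevotella should therefore stay with Prevotella in all three, with the strongest support from the concatenated alignment. In the gene-content tree they may sit closer together and nearer the base of the genus, but they should remain on the Prevotella side.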